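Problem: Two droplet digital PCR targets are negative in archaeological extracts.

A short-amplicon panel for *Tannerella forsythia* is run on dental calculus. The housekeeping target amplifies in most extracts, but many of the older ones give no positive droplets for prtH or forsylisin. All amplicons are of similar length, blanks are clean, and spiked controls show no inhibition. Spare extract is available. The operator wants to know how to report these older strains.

Likely cause: The housekeeping assay may also detect *Candidatus* Tannerella abscondita. This sister species is common in ancient calculus and lacks both genes, so it resembles *T. forsythia* from before a supposed gain of virulence.

Remedy: Shotgun-sequence the spare extracts. Mapping to *T. forsythia* alone settles nothing, because both species align. Assemble and bin each sample, then group the bins with genus-wide genomes at 95% average nucleotide identity, checking the groups against a marker tree. Only afterward select references, verify absences in the reads, and report by species. Negative wells alone identify neither organism.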